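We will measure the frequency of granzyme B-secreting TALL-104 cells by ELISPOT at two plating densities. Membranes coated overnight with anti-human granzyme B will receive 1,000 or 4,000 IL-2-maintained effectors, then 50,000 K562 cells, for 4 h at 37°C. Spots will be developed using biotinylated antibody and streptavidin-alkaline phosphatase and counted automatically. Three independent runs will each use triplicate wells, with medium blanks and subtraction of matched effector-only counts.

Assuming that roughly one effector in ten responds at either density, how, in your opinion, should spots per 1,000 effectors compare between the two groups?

If one effector in ten responds, I expect about 100 spots from 1,000 cells and 400 from 4,000. What could break that proportionality?

I first wonder about the K562 cells, since effector-only subtraction would miss anything they released. Just 0.2% of them making spots would add 100 per well, giving 200 versus 125 spots per 1,000 effectors. But K562 is an erythroleukaemia line without a cytotoxic granule programme or appreciable granzyme B expression, so I expect essentially no spots from it. Any granzyme escaping from killed targets came from the effectors and would mostly lie at the same contact sites. A target-only well would confirm this cheaply.

Could targets become limiting? There are still 12.5 per effector at the higher density, and 50,000 K562 cells cover much of the membrane, so the chance of contact should be similar in both groups.

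I also consider merging spots. Four hundred spots, each roughly 0.1 mm across, would cover about a tenth of a standard 96-well membrane. Some will touch, and I would roughly estimate an undercount of up to 10 to 20%, depending on how well the software separates them. That could slightly lower the denser group's value without altering the overall picture.

I therefore expect essentially the same normalized frequency in both groups, about 100 spots per 1,000 effectors, with raw counts roughly fourfold higher in the 4,000-cell wells.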